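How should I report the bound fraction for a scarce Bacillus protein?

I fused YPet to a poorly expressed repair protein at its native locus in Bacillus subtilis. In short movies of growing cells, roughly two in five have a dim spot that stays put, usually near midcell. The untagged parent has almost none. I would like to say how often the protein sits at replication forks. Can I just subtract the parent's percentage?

Best answer: The parent accounts only for autofluorescence and noise. Unfused fluorescent protein at low expression can itself give apparently immobile, fork-like spots in about 30% of cells, which would cover most of your signal. Reports differ between labs, so check this on your microscope.

The strain you most need has the repair gene's coding sequence deleted from the fusion, leaving YPet under the same transcription and translation signals. Confirm comparable brightness and growth. Score stable and transient spots separately in independent experiments. With stable-spot fractions f for the fusion and b for YPet alone, (f − b)/(1 − b) roughly estimates the fraction of cells with specific foci, assuming the two kinds arise independently. A gap of a few percentage points is unconvincing.

Claim fork association only if the fusion also exceeds its own score in washed stationary-phase cells held in salts and verified not to be growing. Finally, image replisome subunits of known stoichiometry to learn how few copies you can see. If there is no excess, report "not detected" at that limit.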